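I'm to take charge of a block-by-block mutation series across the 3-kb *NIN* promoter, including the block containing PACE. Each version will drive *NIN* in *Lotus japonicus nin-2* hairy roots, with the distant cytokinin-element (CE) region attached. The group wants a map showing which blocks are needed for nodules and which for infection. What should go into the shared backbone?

CE length comes first, because every construct inherits it. A 1-kb piece would pass my rescue control yet could put PACE on the map as essential for nodules. They seem to vanish when it is mutated in that backbone, though pictures are all I could point to, with no totals. With 5 kb they still form. Infection threads are all but lost either way, so I need total and infected nodules counted separately at 21 days after inoculation. I'll build everything on the 5-kb region, keeping 2,399 bp upstream and 2,231 bp downstream of the 472-bp core.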